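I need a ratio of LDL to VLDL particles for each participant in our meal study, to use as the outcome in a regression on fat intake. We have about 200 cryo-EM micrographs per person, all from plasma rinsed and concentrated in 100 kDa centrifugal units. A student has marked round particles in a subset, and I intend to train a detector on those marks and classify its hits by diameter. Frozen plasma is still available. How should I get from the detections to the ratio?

Obtain the ratio by NMR on your stored plasma, after confirming that its storage suits the assay. These micrographs cannot supply a trustworthy numerator. Rinsing leaves substantial protein above the membrane, and its superimposed density camouflages LDL while bigger VLDL still stands out. A detector will inherit your student's omissions, so good agreement with the annotations could accompany a ratio that is far too low. Differences in leftover protein or ice thickness could also masquerade as dietary effects.

Do not apply a correction factor, since the evidence is qualitative and the missed fraction is unknown. You can test for masking by adding identical amounts of purified LDL to buffer and to your preparation, then comparing visibility. Repreparing on a 35 nm size exclusion column would give cleaner pictures but strip out much of the LDL.

Use the existing images to describe VLDL, the filled spheres of roughly 30–80 nm, and any occasional small vesicles. Train on those visible classes, validate against separate hand-annotated images, and flag 18–25 nm objects as putative. Even reliable counts are not plasma concentrations, because particles can stick to carbon.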